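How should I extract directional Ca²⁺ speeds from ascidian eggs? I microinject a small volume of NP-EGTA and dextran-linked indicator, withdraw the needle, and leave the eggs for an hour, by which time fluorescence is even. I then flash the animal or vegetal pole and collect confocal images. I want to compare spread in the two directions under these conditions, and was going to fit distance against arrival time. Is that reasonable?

The usual way to load a small cell for uncaging is through a whole-cell pipette, and its flaw is that the pipette stays attached. It removes native buffers and keeps delivering unphotolyzed chelator, probably forming a local sink. That can slow the spread and mimic directionality, which is the reason for using AM esters in unpatched cells.

Your needle came out an hour before imaging. Nothing is replenishing cage at one pole or dialyzing the cytoplasm, so keep your injections and go ahead with the fit.

1. Use healthy, resealed eggs, keeping injection volume and recovery time consistent.
2. Record several baseline frames. Use the same spot size at either pole, with the shortest flash that gives a measurable response along the path you intend to fit.
3. Convert each pixel to (F − F₀)/F₀, where F₀ is its mean before the flash. Display the result against time and position along the animal–vegetal axis.
4. Define arrival at each position as the time when the signal reaches half of its local peak rise.
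5. Plot distance from the flash against arrival time and take the slope. Use the same distance range in both directions, because a diffusing signal does not advance at constant speed.
6. Compare directions within egg batches and at similar amplitudes, treating each egg as one replicate.

Inspect the traces before pooling them. Flat tops that last longer in larger responses suggest a saturated indicator and call for less UV. If the spatial maximum stays at the flash site, the pattern is consistent with passive diffusion. A later maximum elsewhere suggests release from stores, which eggs readily show, and those recordings should be analyzed separately.

The injected cage and indicator still buffer some Ca²⁺, so report their estimated concentrations with your speeds. Evenly distributed buffer gives neither direction an artificial advantage.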